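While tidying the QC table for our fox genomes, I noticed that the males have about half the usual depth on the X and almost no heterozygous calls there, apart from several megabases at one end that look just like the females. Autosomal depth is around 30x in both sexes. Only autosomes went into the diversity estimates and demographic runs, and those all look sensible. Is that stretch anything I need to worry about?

No, that is almost certainly the pseudoautosomal region, where the X and Y still pair and recombine. Males have two copies, and reads from both map to the X, giving the same depth and roughly the same heterozygosity as in females. In canids it spans about 6 to 7 Mb at one end, which fits what you see.

The rest of the male X is single copy, hence about 15x depth. The few heterozygous calls there are mostly mapping or genotyping errors, and none of this affects your autosomal results.

For the QC table, note the approximate boundary, which will show as a step from 1 to 0.5 in the ratio of male to female depth in 100 kb windows. If you analyse the X later, call males as diploid inside that region and haploid outside it, or simply mask it.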